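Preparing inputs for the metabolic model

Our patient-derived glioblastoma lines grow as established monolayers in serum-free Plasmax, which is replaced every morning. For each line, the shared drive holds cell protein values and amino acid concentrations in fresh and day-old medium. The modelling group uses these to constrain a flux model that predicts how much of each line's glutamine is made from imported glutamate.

Using the day-old values could set glutamate import eightfold or more too low. Such cultures can clear the roughly 100 µM within 3 hours, so those values reflect supply.

1. Sample at 0, 0.5, 1, 2 and 3 hours, because labs report mixed results and depletion needs checking.
2. Subtract changes in cell-free wells to isolate cellular uptake.
3. Multiply the early linear fall (µM/hour) by mL and divide by mg protein to obtain nmol/hour/mg.
4. If depletion is confirmed, model a pulse followed by about 21 hours near zero, since import needs available glutamate.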